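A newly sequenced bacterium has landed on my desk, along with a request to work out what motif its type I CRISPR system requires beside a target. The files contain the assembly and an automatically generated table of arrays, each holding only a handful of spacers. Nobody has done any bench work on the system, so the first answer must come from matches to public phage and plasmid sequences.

The usual route is to search the table's spacers and read the flanks of close matches, but that trusts boundaries drawn from very few repeats. If the repeat was called short, every spacer carries its missing piece. About three quarters of those bases will mismatch a target, so I could discard good hits. A piece on the 5′ end would also occupy the PAM's position in the alignment.

I cannot say how common this is, so I will look. Once each repeat family is oriented by a characterized relative, I will compare its unique spacers column by column, working inward from both ends. Several nearly unchanging terminal bases go back into the repeat, with the new border where diversity starts. An isolated conserved base stays put. I will then make sure the rebuilt internal repeats are consistent.

Only afterward will I search, ignoring arrays, filtering on full-length alignments and plotting ten bases either side of each distinct target in the spacer's orientation. A motif abutting the 5′ end for several spacers would be worth an interference test.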